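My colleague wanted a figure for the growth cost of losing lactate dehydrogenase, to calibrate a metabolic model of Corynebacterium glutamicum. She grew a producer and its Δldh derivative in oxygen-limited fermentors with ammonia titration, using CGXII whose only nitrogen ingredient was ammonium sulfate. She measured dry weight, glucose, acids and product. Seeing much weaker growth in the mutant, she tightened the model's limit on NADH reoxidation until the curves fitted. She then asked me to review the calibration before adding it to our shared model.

The fit assigns the entire growth gap to redox balance, which these measurements cannot establish. Her recipe omits urea. Under such conditions, Δldh can lose about half its growth, yet grow much like its parent once urea is supplied. Her parameter could therefore turn a medium effect into a permanent penalty on every Δldh design.

I recommended repeating both strains with and without 5 g/L filter-sterilised urea, on top of the ammonium sulfate. The runs need replicates, equal agitation, aeration and volume, and acid on hand for an initial pH rise. She should record delivered ammonia and residual ammonium, since less acid production means less nitrogen from the pump. A nitrogen balance alone cannot settle the matter, because urea also provides CO2 that may support succinate formation. The rescue has limited support and no proven mechanism, so her own cultures must decide.

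If the gap closes, she should label the original fit as specific to urea-free medium. Anyone choosing producers should meanwhile shortlist on titre per dry biomass, check absolute titre, and confirm against the parent in fed-batch using the improved medium.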